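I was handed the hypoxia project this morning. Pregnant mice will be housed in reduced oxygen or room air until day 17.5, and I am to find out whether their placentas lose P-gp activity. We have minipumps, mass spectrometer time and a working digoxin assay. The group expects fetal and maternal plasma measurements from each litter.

I need a drug that actually meets the pump. Mouse placental P-gp lies between two syncytial layers, and narrow, poorly permeable digoxin seems to dodge it through their connecting gap junctions. I could easily miss a halving of activity.

I'll infuse bulky, lipophilic paclitaxel to a plateau instead, since halving should lift its fetal-to-maternal ratio by roughly three quarters. I'll dialyse both plasmas from each housing group and multiply that ratio by the fetal-over-maternal unbound fraction. The shortcut remains an inference, so I'll check responsiveness with an inhibitor arm.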